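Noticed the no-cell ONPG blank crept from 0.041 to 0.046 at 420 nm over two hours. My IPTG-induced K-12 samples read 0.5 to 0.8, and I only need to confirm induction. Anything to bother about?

No, a drift of 0.005 over two hours is negligible, at most 1% of your signal, and fits slight spontaneous ONPG hydrolysis or instrument drift. Subtract the blank read at the same time as your samples. As long as your uninduced control is well below the induced readings at a similar cell density and reaction time, you've confirmed induction.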